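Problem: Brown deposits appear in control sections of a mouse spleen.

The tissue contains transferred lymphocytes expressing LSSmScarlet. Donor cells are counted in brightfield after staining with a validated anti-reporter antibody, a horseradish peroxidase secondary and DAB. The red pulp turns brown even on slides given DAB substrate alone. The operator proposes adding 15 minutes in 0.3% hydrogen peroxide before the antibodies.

These cells are counted from an antibody-generated DAB deposit, so the reporter does not need to fluoresce. Even 0.3% peroxide can abolish LSSmScarlet's own fluorescence, but that matters only when its glow is the readout. Add the block as proposed, because colour with substrate alone points to endogenous peroxidase activity in blood cells. Incubate for 15 minutes at room temperature, wash, and stain normally. The usual controls are enough: the substrate-only slide should clear, and a known positive section should still stain, showing that the epitope survives.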